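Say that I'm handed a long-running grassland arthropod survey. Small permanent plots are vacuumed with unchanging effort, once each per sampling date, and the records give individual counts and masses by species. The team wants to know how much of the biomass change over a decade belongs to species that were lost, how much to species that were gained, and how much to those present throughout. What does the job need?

Each record arises from catching some of the animals in a plot, so a scarce species can be present in two years and caught in only one. Even an unchanged community will show losses and gains, and I need to know their size.

I could mix two years and deal the individuals back at their original totals. But if every species had dropped by a quarter, the mixed data would drop by a quarter too, and subtracting them would erase the decline.

Two halves of one year's catch have no such decline between them. I'll pool dates, draw a Poisson number with mean half the catch, and send that many random individuals to one half, redrawing if either is empty. Partitioning half against half gives lag zero. Comparisons across years must use the same halves, so that every point reflects equal effort.

I'll model each component's signed square root against lag, allowing for plot and both years, refit without zero, and report how biomass per half-sample moves away from that baseline.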